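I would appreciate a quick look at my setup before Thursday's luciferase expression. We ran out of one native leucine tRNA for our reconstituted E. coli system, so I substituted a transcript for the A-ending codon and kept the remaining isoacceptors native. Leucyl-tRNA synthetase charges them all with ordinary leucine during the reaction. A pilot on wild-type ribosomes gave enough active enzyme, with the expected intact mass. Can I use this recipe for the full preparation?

Run the full preparation with your pilot recipe. Mixing native and transcribed isoacceptors threatens fidelity when they carry different amino acids, because a stronger native reader can take a transcript's codon and insert the wrong residue. That situation calls for transcripts throughout the competing set, plus hyperaccurate ribosomes. All of yours deliver leucine, so the protein is identical whichever one reads a codon. Keep your wild-type ribosomes and remaining native stocks, hold the concentrations constant, and check yield, activity and intact mass as usual.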